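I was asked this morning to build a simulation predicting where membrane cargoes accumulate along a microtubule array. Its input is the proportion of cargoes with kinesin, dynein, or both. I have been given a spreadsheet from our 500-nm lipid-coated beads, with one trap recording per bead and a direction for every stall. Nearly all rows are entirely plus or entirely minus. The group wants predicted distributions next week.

If I use these rows as motor inventories, my simulation will send two populations to opposite ends, when there may really be one population carrying both motors. Each row describes one orientation, and its stalls probably come from the same few motors. Resampling them cannot reveal the rest of the bead.

So I need new measurements first. I will ask for each bead to be recorded, lifted clear, released briefly to tumble in view, and retrapped for another recording on its original microtubule. Any bead with clear stalls each way goes into my mixed class.

The spreadsheet does give me a starting p, the proportion of one-way rows that are plus. With similar beads and independent placements, I would misclassify a mixed bead with probability pⁿ + (1−p)ⁿ after n active placements. If p is 0.2, I need fourteen to get under 5%.

Meanwhile, I will model carried and engaged motors separately, vary the mixed fraction up to 100%, and label every prediction provisional.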